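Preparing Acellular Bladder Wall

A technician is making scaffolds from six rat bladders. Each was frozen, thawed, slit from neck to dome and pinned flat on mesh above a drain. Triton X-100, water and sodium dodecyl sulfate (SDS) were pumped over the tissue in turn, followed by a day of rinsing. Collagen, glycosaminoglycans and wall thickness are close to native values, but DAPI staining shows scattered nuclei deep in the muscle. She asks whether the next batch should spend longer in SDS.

Residual DNA and matrix content depend on how freely fluid leaves a tissue, as well as on the detergent schedule. When a whole rat bladder is fed through the ureters and empties only through the urethra, it fills. It then tends to keep more DNA while its wall thins and loses matrix, possibly through stretching and slow clearance of debris. Extra SDS is a poor remedy in that case, and the first step is to cut off the apex.

These bladders, however, lie flat above a drain. They have no closed cavity to fill, and their normal thickness and matrix content agree with that. The deep nuclei can be read as ordinary underexposure, and the technician should try longer SDS treatment.

1. Prepare the next bladders in the same way, reserving untreated tissue as a reference.
2. Hold the flow, Triton treatment and intermediate wash constant, so that only SDS time varies.
3. Run the current SDS time alongside modest extensions, such as an extra 30 and 60 minutes.
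4. Rinse every piece with deionized water for 24 hours.
5. Examine DAPI sections through the full wall, and measure thickness, DNA, collagen and glycosaminoglycans.
6. Weigh matched pieces before and after drying. Calculate dry-weight content as wet-weight content divided by (1 − water fraction), because the usual DNA limit of 50 ng/mg refers to dry tissue.
7. Adopt the shortest exposure that clears nuclei while keeping the matrix near native values. If DNA remains above the limit, consider a nuclease step.
8. Test a scaffold extract for cytotoxicity before seeding cells.

The mounting and drainage can stay as they are.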